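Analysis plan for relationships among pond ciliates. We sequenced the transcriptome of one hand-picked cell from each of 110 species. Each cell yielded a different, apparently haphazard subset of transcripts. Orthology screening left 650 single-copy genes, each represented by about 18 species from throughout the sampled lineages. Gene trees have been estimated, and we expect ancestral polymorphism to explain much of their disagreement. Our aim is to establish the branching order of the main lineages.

The standard analysis would be hybrid weighted ASTRAL, but it can be less accurate than unweighted ASTRAL-III once about four fifths of species are randomly absent per gene. Its advantage at 20–60% absence therefore cannot be assumed at our 84%.

We will first tabulate occupancy for every gene and map it onto accepted groups, since amount and pattern jointly decide the method. If the gaps are confirmed as scattered, the unmodified gene trees will go to Asteroid, unweighted ASTER and ASTRAL-III. Asteroid, generally the strongest of these, will provide the main estimate, and clades that differ among them will be labeled uncertain.

Should further cleaning push absence beyond 90%, ASTRAL-III may itself degrade, and we will expand its search with Asteroid's splits. Should genes prove confined to particular clades, we will prefer support-weighted ASTRID, noting that it is untested for that pattern beyond roughly half missing.

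Because the thresholds have limited backing, we will examine consequential disagreements by simulating alignments with our occupancy pattern, rebuilding gene trees and supports, and comparing each method's Robinson–Foulds error.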